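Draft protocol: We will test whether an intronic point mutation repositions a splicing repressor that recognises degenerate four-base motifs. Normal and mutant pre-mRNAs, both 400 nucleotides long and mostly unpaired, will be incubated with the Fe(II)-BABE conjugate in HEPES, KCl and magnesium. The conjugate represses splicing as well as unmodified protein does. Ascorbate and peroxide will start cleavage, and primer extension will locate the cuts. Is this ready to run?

Comments: The usual fear is that the attached chelate disables the protein, but normal repression answers that.

More troubling is that a permissive binder will meet a long, open target with no rivals present. Under those conditions it can occupy many marginal sites, adding a spread of signal that has little to do with its working position.

Your two transcripts share nearly all their marginal sites. Cutting there would make the lanes resemble each other, and you might decide that the mutation moves nothing when a real change is buried in background.

Dilute nuclear extract with roughly tenfold excess conjugate can sharpen such maps. Competition from extract proteins probably helps more than radical scavenging hurts. Support is limited, and the size of the benefit is unknown, so add this pilot:

1. Prepare the normal RNA at 0.1 µM, with and without 9% splicing-competent nuclear extract, 1 mM ATP and 20 mM creatine phosphate.
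2. Test conjugate at 0.9 and 1.2 µM, pairing each condition with mock-conjugated cysteine-free protein.
3. Bind for 30–45 minutes at 30°C and chill. Cleave for 10 minutes on ice with 5 mM fresh ascorbic acid and 0.025% peroxide.
4. Normalise lanes to invariant bands, and divide each band by its control.
5. Compare the two transcripts under the condition that gives the highest repeatable ratios.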